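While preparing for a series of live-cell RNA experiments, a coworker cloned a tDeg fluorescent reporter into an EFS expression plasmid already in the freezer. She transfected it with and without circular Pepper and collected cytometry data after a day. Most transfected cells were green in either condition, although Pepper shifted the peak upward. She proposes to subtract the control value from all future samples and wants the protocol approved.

The protocol needs a different expression level before approval. This reporter is dark only while degradation keeps up with synthesis, and EFS can apparently exceed that limit despite being weaker than CMV. Subtraction leaves the unbound protein in the cells, where it still obscures the signal. The first three steps matter most.

1. Rebuild the reporter under UbC and miniCMV. For transient HEK293T work, UbC is the starting choice, with activation on the order of tenfold, while EFS gives about twofold. The weaker miniCMV stays dark but can limit signal. If EFS must stay, less reporter DNA may help, but this needs testing.

2. Transfect every construct with and without Pepper. Keep aptamer expression comparable, include untransfected cells, and measure at the time planned for the real experiments.

3. Calculate activation as mean fluorescence with Pepper divided by mean fluorescence without Pepper. State whether autofluorescence was subtracted, because doing so raises the ratio. Select the highest ratio that also provides a nearly dark control and a usable signal.

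4. Compare the reporter with a version lacking tDeg under the same promoter. A functioning degron should remove roughly nine-tenths of the fluorescence, and the proteasome inhibitor MG132 should bring some back. If a correctly built reporter still glows alone, compare transcript levels by qRT-PCR and step down in promoter strength.

5. If the signal is too low, increase brightness per molecule, for example by replacing four tandem fluorescent proteins with a twelve-unit split-GFP design.

6. For a nuclear target, add an N-terminal nuclear localization signal.

The promoter guidance has a slim basis, and overload has not been measured directly. She should repeat the comparison if she changes the number of fluorescent units, the cell type or the readout time, or moves to stable integration. The ranking does not carry over to reporters that stay dark by other means.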